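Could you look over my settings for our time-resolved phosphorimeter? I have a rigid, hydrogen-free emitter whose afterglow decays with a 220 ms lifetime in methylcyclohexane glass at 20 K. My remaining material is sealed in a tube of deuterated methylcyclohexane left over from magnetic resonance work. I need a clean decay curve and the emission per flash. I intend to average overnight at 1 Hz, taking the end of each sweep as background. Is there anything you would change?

An afterglow curve records triplets emptying through every available route, including routes provided by the glass: 1/τ = k_intrinsic + k_matrix. Your total rate is only about 4.5 s⁻¹, so a solvent contribution near 1 s⁻¹ would be a substantial share. Deuteration can reduce that share even for an emitter without hydrogen. Your sealed sample may therefore glow roughly a third longer, in which case your background window would contain real emission. Subtracting it would make the fitted lifetime too short.

I would proceed like this.

1. Design the run around 1.3 to 1.4 times the old lifetime, or about 290 to 310 ms. This factor has little evidence behind it and may not carry over to your emitter and solvent.

2. Find the highest acceptable flash rate from f ≤ 1/[τ ln(1/r)], where r is the fraction still excited at the next flash. With 310 ms and 1%, the limit is 0.7 Hz. At 1 Hz, about 4% would remain.

3. Above all, measure this tube's lifetime before the overnight run. Flash at 0.3 Hz and collect for 3 s, comfortably beyond five expected lifetimes. Measure the background separately. Fit the slow decay apart from any early spin equilibration. It represents a single triplet lifetime only if the sublevels equilibrate much faster than they empty.

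4. Put the measured value into the formula and reset the lamp. Halve that rate once, and confirm that the emission per flash and the lifetime both hold steady.

5. Quote the result with its temperature, solvent and isotopic composition.

A value above 220 ms need not indicate an instrument fault. However, oxygen content and glass quality can also shift it. To attribute the change to deuterium, you would need identically prepared tubes of both solvents, from which you could calculate Δk = 1/τ_H − 1/τ_D.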